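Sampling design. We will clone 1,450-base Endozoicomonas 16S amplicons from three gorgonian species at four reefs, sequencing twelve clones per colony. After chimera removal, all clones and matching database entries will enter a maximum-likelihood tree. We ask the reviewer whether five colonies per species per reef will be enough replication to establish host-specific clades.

Review. The design assumes that every clone is a comparable observation, although each represents just one of a genome's several gene copies. Where copies differ, one organism can occupy several branches, and uneven sampling of them can manufacture or mask an association. Here, extra colonies could simply lend confidence to a clade of copies.

Endozoicomonas can carry divergent 16S paralogs, so budget provisionally for about a third of sequences falling outside the dominant type. Twelve clones might leave eight. Derive diagnostic positions from the individual copies in complete genomes, type both clones and database entries, and analyze each type separately. Count losses per host in a pilot before fixing numbers.

Even then, methods can conflict on about two-thirds of splits. Judge replication by how many colonies and reefs contribute to clades retained in a strict consensus of likelihood, parsimony and Bayesian trees.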